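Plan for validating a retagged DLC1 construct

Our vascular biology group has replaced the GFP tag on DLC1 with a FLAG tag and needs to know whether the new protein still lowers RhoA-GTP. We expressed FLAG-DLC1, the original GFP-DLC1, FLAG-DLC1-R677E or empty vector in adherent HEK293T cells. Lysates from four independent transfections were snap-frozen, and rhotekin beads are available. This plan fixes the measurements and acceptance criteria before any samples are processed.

We will use a standard rhotekin pull-down. This assay risks a false negative in primary endothelium, where DLC1 can inhibit Rho at the basal membrane with no drop in the cellular total. Our samples come from HEK293T cells, in which DLC1 inhibition is detectable in bulk, so lysates can answer the question.

**Measurement**

1. We will thaw and clarify the lysates in the cold, match their protein concentrations and process each transfection set together.
2. We will reserve an input aliquot from every sample.
3. Equal amounts of the remaining lysate will be incubated with equal amounts of beads at 4 °C, then washed and eluted in sample buffer. Aliquots loaded with GTPγS or GDP will verify selective capture.
4. Eluates and inputs will be blotted for RhoA, since its abundance can differ between constructs. Inputs will also be probed for DLC1 and a loading control.

**Analysis**

5. We will measure background-subtracted bands within the detector's linear range and calculate activity as captured RhoA divided by input RhoA.
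6. Log-transformed ratios will be compared with transfection set as a blocking factor. The primary comparison is FLAG-DLC1 against empty vector, reported as a fold change with a 95% confidence interval.
7. R677E will test dependence on catalysis. It will not serve as the sole reference, because it can act as a dominant negative.

**Decision**

We will accept the construct if it reproducibly lowers the ratio while R677E, at similar expression, does not. If GFP-DLC1 lowers the ratio and comparably expressed FLAG-DLC1 fails to, we will treat the new construct as impaired and recheck the plasmid. If GFP-DLC1 also fails, we will examine transfection efficiency, bead quality and sample handling, then repeat the run. The conclusion will be stated for HEK293T cells.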